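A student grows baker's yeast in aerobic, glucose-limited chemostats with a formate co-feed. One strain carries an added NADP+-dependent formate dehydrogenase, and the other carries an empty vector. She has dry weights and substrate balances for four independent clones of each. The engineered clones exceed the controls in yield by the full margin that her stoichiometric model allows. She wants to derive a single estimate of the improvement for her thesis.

At steady state, biomass concentration X equals yield Y times substrate consumed per liter S, so Y = X/S. The construct multiplies yield by R = B × C, where B is its benefit and C is the fraction surviving any oxidative cost. When R is unexpectedly near one, growing both strains with and without antioxidant helps separate these factors. That cost varies between laboratories and needs checking in such cases. Here R already reaches the model's ceiling, leaving nothing hidden. She should report R = exp(mean ln Y of engineered clones − mean ln Y of controls), with a log-scale confidence interval.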